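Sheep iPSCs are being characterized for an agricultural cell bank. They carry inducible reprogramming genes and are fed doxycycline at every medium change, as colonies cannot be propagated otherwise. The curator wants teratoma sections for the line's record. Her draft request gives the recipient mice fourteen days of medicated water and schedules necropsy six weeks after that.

**1. The colonies cannot propagate without doxycycline. Why does that matter in mice?**

Dependence may outlast engraftment, so six unsupported weeks could shrink the grafts and produce a false negative.

**2. How should the request read?**

It should specify dosing until tumors are almost 10 mm wide, welfare permitting, then one week of plain water before harvest and germ-layer staining.

**3. Will that timing suit sheep?**

That is uncertain, because it comes from limited pig evidence. Check diameters every day after stopping, and bring necropsy forward if one halves or reaches 5 mm.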